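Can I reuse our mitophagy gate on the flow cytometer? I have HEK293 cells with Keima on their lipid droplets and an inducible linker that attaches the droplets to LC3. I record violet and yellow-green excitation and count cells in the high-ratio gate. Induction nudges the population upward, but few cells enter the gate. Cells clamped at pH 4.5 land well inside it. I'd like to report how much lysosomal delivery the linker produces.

That gate could miss much of your effect. Lysosomes forced to take up lipid can become less acidic, so Keima may respond worst in your induced sample. The clamp imposes an acidity those lysosomes may never reach.

A cytometer cannot see where droplets are, so take a matched dish from each condition to a confocal microscope. Add tagged LAMP1 and a spectrally separate neutral lipid stain, and use z-stacks to classify droplets as enclosed or free. Set a Keima ratio cutoff at the 99th percentile of droplets in neutralized cells. Find the fraction exceeding it among enclosed droplets (s), free droplets (b) and all droplets (p). The fraction inside lysosomes is (p − b)/(s − b). If s is near b, use the enclosure counts. These are droplet fractions, so don't apply them to percentages of gated cells. Show full flow histograms alongside.

Loaded lysosomes can also expel their contents. After about six hours, measure surface LAMP1 on unpermeabilized cells and triglyceride in cells and serum-free medium. Export would make both instruments understate total delivery. The evidence comes mostly from tethered cell lines, so let these checks decide for yours.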